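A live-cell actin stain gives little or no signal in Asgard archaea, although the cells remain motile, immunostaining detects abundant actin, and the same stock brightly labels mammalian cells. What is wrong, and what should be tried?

I would suspect the choice of probe first, since performance in mammalian cells doesn't predict labelling in Asgard archaea. In Lokiarchaeum ossiferum, SiR-actin and FastAct_X barely stain, while the related original FastAct labels cell bodies and moving protrusions. Weak binding to the divergent actin is the likely reason, though poor entry is possible, and immunostaining rules out neither.

Try original FastAct (SPY650-FastAct) at 1:1,000 directly in the culture for at least three hours, kept anoxic. In other Asgard lineages, test alternatives alongside it. FastAct can slow protrusion growth, so use it to locate actin and measure rates in unstained cells.

If that fails, check the anoxic, reducing medium, where many dyes enter long-lived dark states under illumination. Seal fixed, probe-stained mammalian cells in it and image alongside an aerated sample. Also expose stained archaea to air and image immediately. If the control dims or the archaea brighten, try lower power, longer frame intervals and brief imaging in anoxic medium with less sulfide or cysteine. About 1 mM Trolox containing some Trolox quinone may help, provided motility is unaffected.

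If the medium is harmless, stain formaldehyde-fixed archaea with and without gentle permeabilisation, avoiding methanol, which can destroy probe binding. Signal only after permeabilisation points to entry, so try three to five times more probe for longer, with a matched DMSO control.

If permeabilised cells stay dark while the antibody works, poor binding is likely. Try other probes, including close relatives. Failing that, follow dynamics in DIC, then fix and immunostain the same cells on a gridded dish.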